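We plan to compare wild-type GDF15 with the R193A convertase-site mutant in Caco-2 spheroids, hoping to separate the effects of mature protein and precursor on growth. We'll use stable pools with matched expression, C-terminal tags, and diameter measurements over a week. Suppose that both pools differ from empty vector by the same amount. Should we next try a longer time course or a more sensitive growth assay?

Unequal expression is the first thing people would blame, but your pools are matched.

Your comparison depends on one substitution removing an activity entirely. When some persists and the response needs little, mutant and wild type look alike. Yeast geneticists meet this when a disabled enzyme, heavily expressed, inhibits growth just as the normal one does, probably through leftover catalysis.

In your case both pools may be bathing in mature GDF15. You would conclude that processing doesn't matter without ever having removed it, and neither follow-up would reveal that.

Although R193A blocks processing in SW480, it still gives mature-sized protein in Caco-2. So next, blot reduced medium from your three pools for the tag, with SW480 transfectants alongside, and measure the 12–15 kDa band against the 35–40 kDa precursor. Scan the whole precursor for other convertase motifs. The one at residues 209–212 is an untested candidate, and if it is responsible, mutating it too should remove the small band. Confirm that this double mutant is still secreted, and try convertase and metalloproteinase inhibitors separately. Repeat the growth comparison once you have a line and construct with negligible mature protein.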